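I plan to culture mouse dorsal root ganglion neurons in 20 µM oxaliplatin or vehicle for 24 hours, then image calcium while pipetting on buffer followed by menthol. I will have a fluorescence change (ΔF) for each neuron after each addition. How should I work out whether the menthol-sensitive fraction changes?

Cap your responder cutoff. Before comparing groups, fix a ceiling above vehicle buffer noise and below clear menthol responses. Score each well against that ceiling or its buffer mean + 3 SD, whichever is lower.

In one human iPSC-derived nociceptor line, this treatment makes some cells respond to buffer, lifting the usual cutoff and hiding any weaker agonist responses. Check your mouse traces for this. How many responders capping recovers is unsettled.

If you see only noise, leave cutoffs uncapped. If real transients raise them, cap, report buffer responders separately, and compare groups with and without them.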